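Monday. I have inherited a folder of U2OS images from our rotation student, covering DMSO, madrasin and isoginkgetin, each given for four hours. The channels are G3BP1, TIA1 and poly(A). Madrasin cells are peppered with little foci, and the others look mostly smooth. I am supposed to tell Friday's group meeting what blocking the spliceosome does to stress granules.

G3BP1, TIA1 and poly(A) also gather in structures other than stress granules. Madrasin foci lack eIF3b, eIF4B and RPS6 and withstand cycloheximide and ISRIB, so I'll check those five properties beside arsenite granules and say "stress-like granules" meanwhile.

The smooth cells could hide the real effect, because splicing inhibition suppresses canonical granules and my controls have none to lose. I'll repeat DMSO and isoginkgetin (100 μM, 4 h), each with and without 0.25 mM arsenite for the last 30 minutes, then compare the percentages of granule-positive cells.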